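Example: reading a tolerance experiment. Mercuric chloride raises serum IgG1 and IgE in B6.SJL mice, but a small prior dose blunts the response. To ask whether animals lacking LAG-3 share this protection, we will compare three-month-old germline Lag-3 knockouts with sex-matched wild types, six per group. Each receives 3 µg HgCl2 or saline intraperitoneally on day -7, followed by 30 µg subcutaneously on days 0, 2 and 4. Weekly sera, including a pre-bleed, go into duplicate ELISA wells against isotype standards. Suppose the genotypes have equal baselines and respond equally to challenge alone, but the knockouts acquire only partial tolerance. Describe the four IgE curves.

The saline-pretreated groups show the full response to mercury, and each genotype's tolerance is measured against its own saline group. Mercury-induced IgE typically rises during the first week, peaks at roughly two weeks and subsides over the following few weeks, so weekly bleeds should capture its general shape.

Lifelong loss of an inhibitory receptor could make mice more responsive overall, and high IgE in pretreated knockouts might then be mistaken for a failure of tolerance. That would require a raised baseline or a larger response to challenge alone. Here the genotypes match on both, so a difference between the pretreated groups reflects how well the small dose protected them. Partial tolerance means that the knockouts keep some protection, which places them below their saline controls but above the pretreated wild types. The exact heights cannot be predicted, and the gaps should be easiest to see near the peak.

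All four curves therefore start at the same low level. The saline-pretreated wild types and knockouts rise steeply together, reach the highest peak at around day 14 and then decline, overlapping within animal-to-animal scatter. The mercury-pretreated wild types form the lowest curve, with only a small rise. The mercury-pretreated knockouts form an intermediate curve, rising clearly above the tolerant wild types but staying below both saline groups.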